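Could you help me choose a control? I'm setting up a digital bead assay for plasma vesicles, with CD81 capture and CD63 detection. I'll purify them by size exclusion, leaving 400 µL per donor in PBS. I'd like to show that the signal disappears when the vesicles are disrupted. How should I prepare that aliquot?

Ask how much of an object your readout really needs, because the measured part often survives harsh handling of the whole. Brief formalin fixation kills the tissues of a pigmented rat eye, for instance, yet can leave most of a drug measurable, for reasons not established.

Your assay needs only a membrane scrap with both markers, so mild lysis could leave you doubting a real signal. Indeed, on limited evidence, Tween-20 at up to 15% can raise readings as much as about threefold, probably by multiplying those scraps.

Use about 20 minutes of cooled sonication without detergent, which brings the signal near background. On first use, compare 0, 5, 10, 20 and 30 minutes at equal input, and take the shortest time that reaches a plateau near the blank.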